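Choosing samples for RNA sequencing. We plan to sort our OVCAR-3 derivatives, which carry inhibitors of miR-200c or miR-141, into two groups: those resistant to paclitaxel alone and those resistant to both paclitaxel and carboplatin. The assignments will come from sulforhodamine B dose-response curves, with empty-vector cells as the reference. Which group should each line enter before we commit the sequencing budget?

1. Schedule carboplatin exposures of both 72 and 120 hours for every line. OVCAR-3 cells with either microRNA inhibited show no apparent carboplatin resistance at 72 hours, yet are more than tenfold resistant at 120. Their paclitaxel resistance is already visible at 72 hours, so a three-day assay produces a convincing but wrong assignment, which the sequencing analysis would inherit.

2. Seed 96-well plates at 2,500 or 5,000 cells per well, with empty-vector cells for each duration. Confirm that untreated wells keep growing through 120 hours, because a reference that has stalled distorts the curve.

3. Fix one extra plate when you add the drugs. It supplies the starting signal needed to correct for growth.

4. Extend the carboplatin dilutions below your usual range, since the longer exposure may lower the IC50.

5. Fix and stain at each endpoint, then normalize every line to its own untreated wells from that time. This keeps differences in overall signal from passing as differences in survival.

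6. Calculate fold resistance as IC50(inhibitor line)/IC50(empty vector). Repeat the experiment independently, and enter each ratio on the sample sheet with its confidence interval and exposure time, since the same line can give very different ratios on different days of exposure.

7. Calculate GR = 2^[log(T/T0)/log(U/T0)] − 1 from the treated (T), untreated (U) and starting (T0) signals. This checks whether a late gap could come from the lines growing at different rates.

8. Assign the paclitaxel-resistant lines. If the 120-hour carboplatin gap remains in the GR curves, put the line in the group resistant to both drugs. If correction removes the gap, suspect unequal growth and hold that line back. Put a line in the paclitaxel-only group only when its carboplatin curves overlap the control's at both times.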